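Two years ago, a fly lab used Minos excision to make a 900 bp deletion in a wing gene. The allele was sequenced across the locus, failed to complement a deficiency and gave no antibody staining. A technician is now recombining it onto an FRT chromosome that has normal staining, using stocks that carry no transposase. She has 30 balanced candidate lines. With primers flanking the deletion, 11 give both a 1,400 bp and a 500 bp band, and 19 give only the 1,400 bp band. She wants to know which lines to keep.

**1. How do these band patterns arise?**

Meiotic recombination gives each candidate chromosome either the existing deletion or the intact gene. The balancer supplies a 1,400 bp product in every line, and the deletion adds the 500 bp product.

**2. When would a normal-sized band be a poor reason to discard a line, and does that apply here?**

It is a poor reason when screening fresh excisions. Each of those is a separate repair event, and a line may lack protein despite complete excision and intact exons. With a good antibody, all such lines should be stained first. Here, no transposase is present and no new excisions are being made. The technician is following one characterized lesion that her primers detect directly, so the gel answers her question.

**3. What should she do?**

She should keep the 11 lines with the short band and discard the other 19, provided that her known heterozygote and no-template controls behaved properly. She then confirms the FRT site in the retained lines as usual. Staining all 30 is unnecessary.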